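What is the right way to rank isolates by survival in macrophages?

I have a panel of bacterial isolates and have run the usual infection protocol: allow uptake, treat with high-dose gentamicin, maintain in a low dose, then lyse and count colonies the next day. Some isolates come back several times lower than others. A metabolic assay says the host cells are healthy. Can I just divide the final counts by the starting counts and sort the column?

That ratio tells you what stayed inside. To read it as survival, you also need to know what got out, because an isolate that exits alive is killed by the maintenance antibiotic and appears to have been cleared. An extra loss of several percent an hour, sustained for a day, can lower counts around threefold. Your metabolic assay can remain normal while individual dying macrophages expel their contents.

Rerun it with a short collection window:

1. Obtain each isolate's starting count, L0, from wells washed and lysed straight after the high dose.
2. Give every time point its own wells, held in the low dose.
3. With two hours to go, wash twice or more and change to medium without antibiotic. Plate the last wash to reveal leftover extracellular bacteria.
4. When time is up, take off all the medium without washing first and plate it, concentrating by centrifugation if needed. The CFU per well is S.
5. Plate the lysate from that well to obtain L.

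The window is only valid if the bacteria do not multiply in it, and estimates of their lag disagree. Test every isolate in the actual assay medium, using either serial platings of macrophage-free supernatant or microscopy. A flat OD trace is insufficient because sparse bacteria can divide undetected. If they divide, cut the window down and verify that release is still detectable. Overnight collection is unsuitable.

Now sort by L/L0, but display S/(S+L), the release fraction, and (S+L)/L0, total viable recovery, alongside. A bottom-ranked isolate with little release plausibly was cleared. One with substantial release cannot be declared a poor survivor. Uniformly low release throughout means ordinary sorting is adequate.

Adding S restores only one window's losses, so bias can remain even if the order holds. Cumulative estimates require several windows, and live imaging helps separate ejection from infected cells floating off. The evidence covers few isolates in culture, and how much of a deficit release explains remains uncertain.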